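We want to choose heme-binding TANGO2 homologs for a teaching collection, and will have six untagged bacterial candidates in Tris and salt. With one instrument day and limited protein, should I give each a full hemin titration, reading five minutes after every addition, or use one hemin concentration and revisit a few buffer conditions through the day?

A titration samples many doses, but gives them all very little time. Under a short deadline, slow candidates fail alongside incapable ones. E. coli mutants resistant to sulfonamides are missed like this, because their colonies need about a week on the drug when two days is customary.

Your five-minute readings could similarly eliminate good homologs, so take the second route. Though the evidence centres on one bacterial protein, a TANGO2 Soret peak near 412 nm can take over four hours with ferric hemin, and comes earlier and larger with DTT. Make your two conditions plain buffer and buffer with 5 mM fresh DTT. Use 10 µM each of protein and hemin, with matched controls for each alone. Scan hourly through six hours of dark incubation, and only then choose which to titrate.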